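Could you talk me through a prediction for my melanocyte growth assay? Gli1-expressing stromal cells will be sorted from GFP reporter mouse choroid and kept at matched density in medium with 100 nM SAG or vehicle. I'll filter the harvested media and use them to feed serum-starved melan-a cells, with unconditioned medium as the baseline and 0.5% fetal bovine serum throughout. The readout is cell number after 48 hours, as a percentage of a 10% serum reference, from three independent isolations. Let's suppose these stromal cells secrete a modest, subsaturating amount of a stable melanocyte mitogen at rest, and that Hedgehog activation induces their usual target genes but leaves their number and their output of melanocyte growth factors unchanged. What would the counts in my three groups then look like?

I'd start with the baseline. In 0.5% serum, starved melan-a cells should divide very little, so unconditioned medium will leave you near the seeded number, well below the 10% serum reference.

Medium from vehicle-treated stroma adds a mitogen that is stable enough to survive collection and will pass through an ordinary sterile filter. That should raise the count, although a modest dose over 48 hours, which allows roughly one or two doublings at best, will give only a modest gain.

The SAG-treated stroma will switch on Gli1 and Ptch1, but you have the same number of cells releasing the same amount of growth factor, so that medium carries the same mitogen dose. Because the dose is subsaturating, the melanocytes would have had room to respond to more, and a match between these groups won't simply be a ceiling effect.

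The SAG itself will also pass through the filter, so I do wonder about it acting on the melanocytes directly. It could still be near 100 nM, enough to activate Smoothened, and only one group receives it. To change the ranking, though, Smoothened activation would have to push starved melan-a cells through appreciably more divisions within two days. Their growth depends mainly on PKC, cAMP and receptor tyrosine kinase signals, which is why they are normally maintained with phorbol ester, and SAG is a poor substitute for those. I can't call the effect zero, but I'd expect it to be small beside the variation among three isolations, so it doesn't move my prediction.

You should see the lowest counts in unconditioned medium, with both conditioned media modestly higher and about equal to each other, and all three below 100% of the serum reference. The stroma will promote growth, with no further gain from SAG treatment.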